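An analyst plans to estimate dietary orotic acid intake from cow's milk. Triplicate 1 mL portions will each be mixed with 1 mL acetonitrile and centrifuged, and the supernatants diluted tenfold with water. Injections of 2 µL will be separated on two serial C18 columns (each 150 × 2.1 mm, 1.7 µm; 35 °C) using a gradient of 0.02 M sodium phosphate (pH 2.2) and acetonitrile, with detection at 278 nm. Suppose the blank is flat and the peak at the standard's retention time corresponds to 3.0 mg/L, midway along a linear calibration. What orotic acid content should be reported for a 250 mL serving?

The arithmetic holds only if the orotic acid reaches the detector intact, so let's follow it there. In milk it is a small anion, dissolved in the watery phase with little attraction to fat or casein. When acetonitrile arrives, the proteins around it aggregate within seconds. Could it go down with them during the spin? The liquid is still about half water, and at roughly 30 mg/L orotate has little reason to precipitate. Some is trapped in the wet pellet, but at about the same concentration as in the supernatant, so that costs you nothing. The volume of the solids and contraction on mixing shift its concentration by roughly several percent, or about a milligram per serving.

Next it is diluted and waits in a vial. Most enzymes have been denatured or removed, and its pyrimidine ring is stable over an ordinary autosampler queue. It then enters the column in just 2 µL of about 5% acetonitrile, too little solvent to disturb the band much.

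At pH 2.2 it is partly protonated but still polar, so it elutes early and could have company. Uric acid, for example, also absorbs at 278 nm, and a flat blank says nothing about compounds from the milk. However, two columns of fine particles give considerable resolving power, and orotate is one of the dominant small absorbers in cow's milk at this wavelength. To inflate the result substantially, a neighbour would have to be both abundant and almost exactly coincident, which is unlikely here.

The molecule therefore arrives intact, diluted twofold and then tenfold. Taking 3.0 mg/L as the concentration in the injected solution, the milk contains 60 mg/L, an ordinary value for cows. You should report about 15 mg of orotic acid per 250 mL serving.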